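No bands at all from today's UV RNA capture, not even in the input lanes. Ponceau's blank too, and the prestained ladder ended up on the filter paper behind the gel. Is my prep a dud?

Your prep is probably fine. A ladder on the paper behind the gel means the transfer ran backwards, carrying your proteins away from the membrane. Either the stack was reversed or the cassette or leads were the wrong way round.

That blot can't be rescued, so rerun it from whatever sample remains:

1. Load input alongside your crosslinked and no-UV eluates. If eluate is scarce, test the transfer with ladder and spare lysate first.
2. Build the stack from the negative side: sponge, paper, gel, membrane, paper, sponge. The membrane must sit between the gel and the positive electrode, which is at the bottom in most semi-dry units. Wet PVDF in methanol first.
3. Check the cassette orientation and the leads at the power supply. In a Bio-Rad style tank, the black side faces black.
4. Transfer as usual, typically 100 V for an hour with cooling for a wet tank. You can pause after ten minutes and gently lift a corner to see the ladder arriving.
5. Stain with Ponceau before blocking. Inputs should show plenty of bands, but eluates can look blank even after a good capture.

If you loaded everything, Coomassie or silver stain today's gel, since leftover protein may show whether the capture worked. Any saved beads or unbound lysate are also worth a second elution or capture before you grow more cells.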